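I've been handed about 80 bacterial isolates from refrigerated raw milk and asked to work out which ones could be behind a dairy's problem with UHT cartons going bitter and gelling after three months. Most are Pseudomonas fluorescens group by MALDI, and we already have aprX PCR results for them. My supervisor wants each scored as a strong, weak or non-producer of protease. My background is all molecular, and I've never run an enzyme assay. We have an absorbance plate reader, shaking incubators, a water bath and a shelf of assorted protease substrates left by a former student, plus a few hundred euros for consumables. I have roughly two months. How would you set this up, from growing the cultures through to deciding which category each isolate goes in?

I'd grow the isolates in milk and run azocasein assays before and after heating, because your culprit's protease must survive UHT. Check the shelf for azocasein, or buy it. Include aprX negatives, since primers can miss variants.

Spend two weeks practising on six isolates, and spot all 80 on skim milk agar as a cross-check. Then inoculate 10 mL of UHT skim milk in 50 mL tubes at about 10,000 CFU/mL and shake for seven days at 7 °C, recording growth by spot counts. If you can't shake cold, use 48 hours at 20 to 25 °C, though this mimics storage less well. Spin at 12,000 g for 10 minutes and freeze supernatant aliquots.

Mix 100 µL supernatant with 100 µL of 1% azocasein in 50 mM Tris, pH 7.5, with 2 mM calcium chloride. Incubate for an hour at 37 °C, add 400 µL of 10% trichloroacetic acid (TCA, corrosive), chill for 15 minutes and spin again. Add 100 µL of clear supernatant to 100 µL of 1 M NaOH in a plate and read at 440 or 450 nm.

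Subtract a blank for each sample, made by adding TCA before the supernatant. Include uninoculated milk and one good producer in every run. Dilute and repeat anything outside the linear range of that producer's dilution series, because saturation makes strong isolates look alike. Report absorbance change per hour per mL from three independent cultures.

There are no universal cutoffs. I'd call isolates non-producers if they grew but remain below the milk control mean plus three standard deviations, even after a four hour assay. Split the rest at a natural gap, or at a stated threshold such as 25% of your reference.

Finally, heat producers' supernatants at 95 °C for 10 minutes as a rough UHT substitute and reassay. Those with the most remaining activity are your suspects. Add their heated, filter-sterilised supernatants to UHT milk at 1% and watch for gelling over the remaining weeks.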